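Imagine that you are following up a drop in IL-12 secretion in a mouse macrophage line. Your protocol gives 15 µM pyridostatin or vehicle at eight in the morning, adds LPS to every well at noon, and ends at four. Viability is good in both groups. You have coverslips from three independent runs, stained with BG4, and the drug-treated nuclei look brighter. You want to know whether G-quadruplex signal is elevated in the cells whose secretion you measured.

A BG4 image arises when the antibody binds G-quadruplexes that are folded in the fixed cell. These structures normally form and unwind, and a stabilizing ligand shifts the balance toward the folded state, brightening the nucleus. The image records only where that balance stood at the end.

This is why treatment history matters. When macrophages receive LPS together with pyridostatin, or ahead of it, the brightening can vanish, even though co-treatment still suppresses cytokines. With such a schedule, you would have to demonstrate stabilization using ligand and vehicle in unstimulated cells.

Now look at our clock. The drug went in at eight and LPS at noon, so the ligand had four hours on its own. An increase established that way can survive later stimulation. Your controls received vehicle at the same hour, and secretion was measured on the same schedule. You can therefore analyze the coverslips you have.

Begin by imaging both groups at the same exposure, avoiding saturated pixels. Draw nuclear outlines from the DNA counterstain, so that BG4 brightness does not influence which cells you include. Subtract background in the same way throughout, and record the intensity of each nucleus.

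Next, average the nuclei within each group and run. Divide the mean for pyridostatin followed by LPS by the mean for vehicle followed by LPS. You will have three ratios, and those are your replicates, however many nuclei you counted.

Then ask whether they consistently exceed one. Knowledge of these timing effects rests on a single cell line, so your own ratios are the confirmation for yours. If they do, report that pretreatment leaves G-quadruplex signal elevated under the conditions in which IL-12 falls. Showing that the one causes the other would take further work, but the question you asked is answered by the ordinary comparison.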